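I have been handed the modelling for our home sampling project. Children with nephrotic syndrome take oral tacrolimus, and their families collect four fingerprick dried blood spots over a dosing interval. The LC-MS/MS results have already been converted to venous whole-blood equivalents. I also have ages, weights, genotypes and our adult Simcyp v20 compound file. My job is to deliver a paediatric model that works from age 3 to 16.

Oral tacrolimus concentrations reflect the gut wall as well as the liver, however the blood is collected. With Fg around 0.2, exposure is nearly inversely related to intestinal activity. My instinct is to toggle between Salem and Upreti, but that would also replace a maturing intestinal CYP3A4 curve with no intestinal ontogeny. I could see an AUC twice too high and blame the wrong organ.

First, I will select each liver profile and write down the intestinal settings that appear.

Second, and most importantly, I will type the same gut curve into both runs. I will do that for a maturing curve, a flat one and one copied from the Upreti hepatic parameters, making six runs. CYP3A5 ontogeny will be identical throughout.

Third, I will export liver and gut abundance, Fg and clearance by age. If extra enzyme in either organ fails to lower AUC, I need to recheck my entries.

Fourth, I will work out FE = predicted/observed for each child's AUC, Cmax and trough. Four spots can easily miss the true peak, so predicted Cmax must be taken at the time of the highest observed spot. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|), for which I will accept up to 2 and call up to 1.25 good.

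Fifth, I will regress FE on age and look for low error with almost no slope. Should Salem win under one gut curve and Upreti under another, I will say that our oral data cannot determine how the liver matures.

Upreti in both organs might bring AUC close to what we observe, but its backing is slim, other groups' results vary, and it may not carry over to high metabolisers. I will examine our genotypes separately and watch for troughs predicted too low. Even an excellent fit would not prove that young children have more intestinal enzyme.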